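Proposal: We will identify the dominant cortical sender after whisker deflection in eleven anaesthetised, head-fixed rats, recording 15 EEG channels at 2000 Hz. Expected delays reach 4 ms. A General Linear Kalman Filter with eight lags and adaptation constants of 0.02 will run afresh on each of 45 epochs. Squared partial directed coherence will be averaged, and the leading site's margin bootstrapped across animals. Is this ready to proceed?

Review: Movement artefact is the customary concern, but anaesthesia and head fixation should keep it small. I paused longer over the size of the adaptive model, since many coefficients combined with very fast updating will turn noise into apparent connections. At this sampling rate and these constants, a filter fitted jointly to all trials does just that, and can lose the driver while appearing to fit well.

That failure depends on the extra speed of adaptation that comes from fitting trials together. Here the filter starts anew on every epoch, and trials meet only when their connectivity is averaged, which suppresses chance links. Eight lags cover the expected 4 ms, the constants suit 2000 Hz, and 45 trials are ample. Proceed at the full sampling rate with the settings as written.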